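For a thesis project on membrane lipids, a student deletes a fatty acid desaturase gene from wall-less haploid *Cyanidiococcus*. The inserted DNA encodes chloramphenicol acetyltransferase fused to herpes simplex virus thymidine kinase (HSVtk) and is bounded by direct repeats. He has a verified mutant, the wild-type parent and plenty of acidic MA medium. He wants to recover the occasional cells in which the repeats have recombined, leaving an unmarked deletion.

**1. Which compound should he add, and why is the customary one unsuitable?**

He should add 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL to medium without chloramphenicol. HSVtk phosphorylates it, and the product shuts down thymidylate synthase in cells retaining the insert. Ganciclovir is the usual partner for HSVtk and succeeds in *Galdieria*, but drug choice does not carry reliably across these genera. Marked *Cyanidiococcus* continues multiplying in it and crowds out recombinants.

**2. His treated mutant looks dead after seven days. Should he start over?**

No, because widespread death is expected by then, and unmarked cells take until about day 21 to grow out. He should check that treated wild type is alive and that both strains grow untreated. The dose and schedule are known from just one genetic background, so a parallel twofold dilution series helps locate the right concentration for his.

**3. Does regrowth prove that the insert is gone?**

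It does not, as cells with mutated HSVtk could also survive. He must isolate clones, demonstrate excision with primers outside and inside the cassette, and show that chloramphenicol inhibits them again.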